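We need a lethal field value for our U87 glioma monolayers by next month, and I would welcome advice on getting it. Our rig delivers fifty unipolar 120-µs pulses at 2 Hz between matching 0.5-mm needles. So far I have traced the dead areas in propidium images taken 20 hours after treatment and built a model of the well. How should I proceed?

Your tracings reveal the threshold only if they mark the full kill zone in a known field. At 120 µs, cathode bubbles can skew that field either way. By 20 hours, shedding and regrowth can contract the zone, exaggerating the threshold.

Repeat with a 1.2-mm cathode, update the model, and stain after 2–4 hours. Measure radius r from the thin anode's center, perpendicular to the needle line, then multiply voltage by modeled field per volt at r. Other groups' results vary, so look for gas and test later staining times too.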